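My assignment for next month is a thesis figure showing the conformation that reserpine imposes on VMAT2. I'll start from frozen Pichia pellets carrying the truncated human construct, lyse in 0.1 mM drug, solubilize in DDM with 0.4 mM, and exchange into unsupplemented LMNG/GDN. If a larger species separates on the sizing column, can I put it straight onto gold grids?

A rushed figure would label an empty, lumen-facing transporter as reserpine-inhibited. The larger species from this preparation owes its mass to yeast cytochrome c oxidase and purifies without drug in the pocket. Reserpine added afterward does bind, with no gradient needed, and gives the cytoplasm-open state. Other groups' results are mixed, so I'll check occupancy by radiolabel before and after redosing, with free drug removed and micelle background subtracted. My grids will wait until the purified pool has spent 2 hours on ice in 100 µM reserpine.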